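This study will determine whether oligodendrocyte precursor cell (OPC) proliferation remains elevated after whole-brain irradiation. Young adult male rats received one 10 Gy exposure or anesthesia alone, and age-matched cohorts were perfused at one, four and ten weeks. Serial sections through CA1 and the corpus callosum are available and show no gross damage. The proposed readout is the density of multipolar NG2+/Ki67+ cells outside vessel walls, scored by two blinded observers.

The primary endpoint will be restricted to Iba1-negative cells. Multipolar microglia can display NG2 during division, even in undamaged tissue. Because dividing microglia are expected to increase approximately eightfold at one week and largely subside by ten, including them could distort the time course. Observer agreement would not detect this.

Sections will be triple-labeled for NG2, Ki67 and Iba1 and imaged confocally at approximately 0.5 µm increments. Classification will require signal surrounding the Ki67+ nucleus. Iba1+ cells will be recorded as microglia/macrophages irrespective of NG2, and nonvascular NG2+/Iba1− cells as presumptive OPCs. A separate NG2/Iba1/PDGFRα series will check that nearly all of the latter phenotype express PDGFRα.

Both dividing populations will be reported per cubic millimeter by region and week. As no established value exists, contamination (c) will be measured in every group as the Iba1+ fraction of NG2+/Ki67+ cells. Each pooled fold change will be multiplied by (1 − c_irradiated)/(1 − c_sham). No inference about oligodendrocyte production will be drawn.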